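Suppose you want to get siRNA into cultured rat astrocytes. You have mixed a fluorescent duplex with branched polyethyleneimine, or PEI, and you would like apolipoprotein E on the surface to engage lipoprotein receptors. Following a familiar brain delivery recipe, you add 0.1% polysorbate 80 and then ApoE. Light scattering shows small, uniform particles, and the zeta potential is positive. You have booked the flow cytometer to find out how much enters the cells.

Before you keep that booking, remake the particles without polysorbate. That recipe belongs to solid nanoparticles. Yours are held together by charge, and the surfactant can drop their uptake to that of naked siRNA. Size and charge won't warn you, and ApoE binding may even improve. Perhaps the complexes come apart in medium, though that is unproven.

So let PEI and siRNA assemble near N/P 7 for 30 minutes in 10 mM HEPES, pH 7.2. Add ApoE straight to them at 12.5 µg/mL, a starting value to titrate, and allow an hour at room temperature. Give each well of a 24-well plate 50 pmol siRNA for 24 hours without serum. Quench outside fluorescence with trypan blue, then measure against free siRNA and volume-matched uncoated complexes.

What should you expect? PEI holds little ApoE and gains only slightly, whereas a hydrophobic polymer can gain considerably more. The evidence is narrow and may not carry over to astrocytes, so include complexes given polysorbate alone, and let uptake and knockdown choose your formulation.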